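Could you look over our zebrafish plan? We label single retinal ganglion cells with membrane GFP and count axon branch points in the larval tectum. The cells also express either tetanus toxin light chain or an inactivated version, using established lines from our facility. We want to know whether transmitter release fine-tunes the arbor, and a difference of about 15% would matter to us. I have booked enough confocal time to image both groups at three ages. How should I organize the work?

Add a group of fish whose ganglion cells express GFP with neither toxin construct, even if you must drop an age to fit them in. Without them, you have to assume that the inactivated protein leaves arbors untouched.

That assumption is doubtful in flies, where the inactivated construct IMPTNT-V can change branching a little and may not be completely inactive. The evidence is confined to one kind of neuron and does not show that your fish line behaves likewise. However, your target is small enough for a slight shift to matter, and the extra group lets you check.

1. Raise all three groups together, with the same driver, reporter and background. Keep the inactivated line, since it controls for making an extra protein.

2. Trace only well-isolated cells, and make sure that dimmer labeling is not concealing thin branches in any group. If you also trace dendrites in the retina, analyze them separately so that opposite changes cannot cancel.

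3. At each age, find the mean count for GFP alone (R), inactivated toxin (I) and active toxin (T). Report T − R, I − R and T − I with confidence intervals, treating the fish as the independent unit. Your original design yields only the last, which equals the total change minus the control's own shift. Were the control to move a third as far as the active toxin, you would see only two thirds of the change.

4. Examine I − R first. Call the control neutral only if its interval excludes shifts that would affect your conclusion. An intermediate I warns that T − I may be too small. Equal shifts in I and T leave both leftover activity and nonspecific effects open.

5. If arbors change, try Kir2.1 silencing before crediting neural activity. The toxin interferes with vesicle trafficking, which could itself restrict axon growth.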